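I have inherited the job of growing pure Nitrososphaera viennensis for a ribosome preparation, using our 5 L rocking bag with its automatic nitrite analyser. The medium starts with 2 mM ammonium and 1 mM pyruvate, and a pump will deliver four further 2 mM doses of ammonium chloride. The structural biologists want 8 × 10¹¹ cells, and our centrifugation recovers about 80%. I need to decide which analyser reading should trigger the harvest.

The natural first move is to multiply nitrite by a yield and harvest when the product looks big enough. But my pump delivers only ammonium. Although these cells fix CO2, they need pyruvate to scavenge their peroxide, and that uses it up. Once it runs short, division can stop while oxidation carries on, so the analyser would promise cells that do not exist.

Here is what I will do instead.

1. I will supply at least 1 mol of pyruvate per 2 mol of ammonium, counting every dose. Ammonium totals 2 + (4 × 2) = 10 mM, so pyruvate must total 5 mM. This change matters most. The true minimum is unknown, so my counts will have to confirm the recipe.
2. I will check for bacteria, which extra pyruvate encourages.
3. I will start at pH 7.5 with 0.5% CO2, since plain air can strip CO2 and slow growth.
4. During early growth, I will divide the rise in cells by the rise in nitrite, expecting about 3–3.5 × 10⁷ cells/mL per mM.
5. I will keep counting through the last doses, or use fluorometric DNA readings calibrated against qPCR. If cells flatten while nitrite climbs, I will check pyruvate delivery, restore the ratio at once and count again to confirm recovery.
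6. I will harvest on measured density. I need 8 × 10¹¹ ÷ (5,000 mL × 0.8) = 2 × 10⁸ cells/mL. That should come at around 6–7 mM nitrite, which is my cue to count.

If the bag ends up undersupplied and I cannot count on harvest day, I will promise only what the last measured density supports. If I suspect that cells on the plastic are contributing nitrite, I will drain, rinse and refill with sterile medium afterwards. Prompt nitrite production would give them away.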